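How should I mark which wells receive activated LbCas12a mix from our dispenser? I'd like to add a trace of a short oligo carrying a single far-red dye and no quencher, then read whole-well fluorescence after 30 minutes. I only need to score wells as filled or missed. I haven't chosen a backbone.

A marker sitting in active nuclease invites a "resistant" backbone, and resistance often means only slower damage, which plentiful enzyme can make substantial. Indeed, LbCas12a can cut fully phosphorothioate or 2′-O-methyl strands, brightening quenched controls that were meant to stay dark. Reports conflict, so check this whenever a strand must remain whole. Locked nucleic acid at every position is the choice for that job.

But cutting misleads only if the answer depends on the strand being intact. Yours has no quencher, and its dye stays in the well whatever happens to the backbone. Filled wells will glow and missed wells won't. Use the cheapest labelled oligo available, whether phosphorothioate or plain DNA, and put the threshold midway between filled and empty readings.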